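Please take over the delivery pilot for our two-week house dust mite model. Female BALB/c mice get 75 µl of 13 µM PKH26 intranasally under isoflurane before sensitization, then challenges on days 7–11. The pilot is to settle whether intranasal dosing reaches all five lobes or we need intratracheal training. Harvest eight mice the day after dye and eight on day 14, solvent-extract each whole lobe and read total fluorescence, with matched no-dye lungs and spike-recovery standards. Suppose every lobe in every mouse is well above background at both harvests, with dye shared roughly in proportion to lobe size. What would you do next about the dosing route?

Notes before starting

Dye in all five lobes of sixteen mice, roughly tracking lobe size, would ordinarily end the discussion. Before accepting that, I need to know whether a lobe could light up without having received liquid. PKH26 lodges in membranes and is taken up by alveolar macrophages, so cells could carry it around over two weeks. But those cells mostly stay local, and clearance runs up the airways or toward lymph nodes. Neither path would fill a missed lobe to its proportional share, least of all by the morning after dosing.

Could the fluorescence be something else? Dust mite brings in autofluorescent eosinophils, and extraction may differ in inflamed tissue. The matched no-dye lungs and spike recoveries address both, and the early harvest precedes the challenges anyway. Dye stuck in a lobar bronchus would also count in a whole-lobe extract, so I can't claim even alveolar coverage. Still, bronchial residue would hardly scale with lobe size in every animal, and I was only asked whether the dose reaches each lobe.

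Timing deserves more thought. The dye goes in once, into healthy lungs, so day 14 shows what remains of that dose and doesn't trace the challenges on days 7–11. Mucus and narrowed airways could redirect those later doses. To change the route decision, however, they would have to shut off a whole lobe against 75 µl, a generous bolus for a mouse. Patchy small-airway obstruction is much more likely in a model this short. Intratracheal liquid would also meet exactly the same bronchi, so switching wouldn't cure it.

What intratracheal dosing would buy is less loss to the nose and stomach. That matters for knowing the absolute lung dose, which nobody needs from this pilot.

Given that result, I'm confident enough to close the question. We stay with intranasal dosing at 75 µl under the same isoflurane conditions, skip the intratracheal training and start the main experiment.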